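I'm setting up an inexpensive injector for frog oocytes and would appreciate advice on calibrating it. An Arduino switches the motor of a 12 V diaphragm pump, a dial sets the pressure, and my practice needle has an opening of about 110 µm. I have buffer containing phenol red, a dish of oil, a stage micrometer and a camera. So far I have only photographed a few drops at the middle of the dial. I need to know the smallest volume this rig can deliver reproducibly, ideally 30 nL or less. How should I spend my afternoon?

Begin with the dial at maximum and pulses of 10 ms or less. This choice matters most, because lower pressure can roughly double your smallest reliable dose.

Buffer emerges only above the capillary pressure 2γ/R, where γ is the interfacial tension and R is the radius of the meniscus. Your motor must accelerate and pressurize the tubing on every shot. Full drive probably clears that barrier quickly and consistently, while weak drive sputters until the pulse is long enough to give a bigger drop.

1. Fit the needle without a restrictor. Steady Poiseuille calculations can greatly overpredict these doses, as the tip is unlikely to reach gauge pressure in time.
2. Fire about five separate shots into oil at maximum pressure and 10 ms, noting any blanks.
3. Photograph the drops with the micrometer and compute V = πd³/6. Your 30 nL target is about 386 µm across.
4. Leave the dial alone and cut the duration in 1–2 ms steps, repeating the shots each time. Once you see blanks or a sharp rise in spread, return to the shortest setting that behaved well.
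5. Explore longer pulses to locate the top of the stable range, which may come as early as about 25 ms.
6. Fit volume against duration within that range, leaving the intercept free.
7. Turn the pressure down if you see jetting, or if you later want larger doses with more forgiving timing and better linearity.
8. Make a fresh batch at your chosen setting. Something near 25 nL, with a standard deviation around 15%, is realistic.

These expectations have little testing behind them, and the explanation is an inference, so trust your own measurements. Recalibrate whenever the needle, liquid or pressure changes. Viscous samples will raise the minimum, and both a much finer injection needle and backpressure from the oocyte call for a new sweep of pressure and duration.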